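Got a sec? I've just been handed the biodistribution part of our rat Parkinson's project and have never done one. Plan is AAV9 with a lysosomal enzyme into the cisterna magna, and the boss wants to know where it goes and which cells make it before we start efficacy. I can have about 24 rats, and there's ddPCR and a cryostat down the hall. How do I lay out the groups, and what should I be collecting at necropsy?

I'd use four groups of six, sexes balanced: vehicle, low and high dose at four weeks, and high dose at twelve. Try 3e10 and 3e11 vg in 25 µl. Use the actual enzyme vector, ideally in your Parkinson's model, since cargo and disease may change which cells express it.

Collect CSF and serum, then perfuse with cold saline. Fix one hemisphere for cryosections. From the other, freeze nigra, striatum, cortex, hippocampus, cerebellum and brainstem for ddPCR and enzyme activity. If the model is unilateral, sample both sides for each assay instead. Split three spinal cord levels, dorsal root ganglia, liver, heart, spleen and gonads between freezing and fixation. Get pathology on ganglia and liver, the likeliest toxicity sites.

Identify producing cells by transgene-specific RNAscope with TH, NeuN and GFAP staining, since antibodies also detect enzyme taken up from neighbors. Nigral delivery may be weak, in which case consider direct injection.

Dissect controls first, liver last, and change blades between tissues.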